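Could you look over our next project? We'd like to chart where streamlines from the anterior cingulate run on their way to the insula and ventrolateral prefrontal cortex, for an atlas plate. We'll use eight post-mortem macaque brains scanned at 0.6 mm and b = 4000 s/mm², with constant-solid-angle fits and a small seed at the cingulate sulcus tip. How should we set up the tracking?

The usual approach is to track straight through the fitted functions, and its flaw appears in living human scans, where dominant anterior–posterior orientations in deep frontal white matter often keep cingulate streamlines from reaching these targets. There, missing routes call for dividing each direction's amplitude by its standard deviation across subjects.

Your material, though, is post-mortem macaque brain at high resolution. Such scans show both routes without correction, so the ordinary procedure is right for you.

Place the seed on the white matter surface at the sulcus tip in each brain, and draw the insular and ventrolateral prefrontal targets from your anatomical landmarks. Apply your normal anatomical constraints, and hold step size, curvature limit and streamline count constant across animals. Run probabilistic tracking to obtain density maps, then deterministic tracking to display the trajectories, including the insular route through the extreme capsule.

Finally, register the eight density maps to your atlas template, average them, and draw the plate from those uncorrected results.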